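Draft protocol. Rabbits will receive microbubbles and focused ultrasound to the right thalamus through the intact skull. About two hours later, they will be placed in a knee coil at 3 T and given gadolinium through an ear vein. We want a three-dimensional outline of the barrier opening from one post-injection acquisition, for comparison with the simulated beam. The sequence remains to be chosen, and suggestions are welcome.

Comments. With no baseline to subtract, everything that distinguishes escaped dye from contained dye has to be built into the acquisition. Otherwise any leak test pictures the plumbing along with the leak, and a busy background can hide the leak altogether.

The plumbing here is the cerebral circulation, which will still carry gadolinium. Its bright branches on FLASH could be read as opening outside the predicted focus. On MPRAGE, weak thalamic patches could merge with neighbouring tissue. In either case you might blame the simulation for an imaging error.

A long spin echo train helps because moving blood loses signal while enhancing tissue retains it. The evidence comes from a few macaques, with mixed outcomes in other hands, so the benefit in rabbits needs confirming.

1. Collect MPRAGE before injection, for registration.
2. Give 0.1 mmol/kg gadolinium and run T1-SPACE (3D variable-flip-angle turbo spin echo) at TR 700 ms, TE about 6.4 ms and 0.5 mm isotropic resolution.
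3. Choose the injection-to-scan delay from repeated pilot scans, then hold it constant.
4. Add gradient echo in the first sessions, alternating the order, and compare contrast-to-noise.
5. Verify dark large vessels and a clear left thalamus, then outline along the whole beam path, inspecting each focus in three planes.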